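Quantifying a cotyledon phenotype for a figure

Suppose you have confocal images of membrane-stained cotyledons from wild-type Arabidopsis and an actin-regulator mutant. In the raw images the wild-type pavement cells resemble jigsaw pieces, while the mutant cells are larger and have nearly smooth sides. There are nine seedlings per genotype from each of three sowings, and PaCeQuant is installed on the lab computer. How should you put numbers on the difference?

Most people would start by running the whole folder through PaCeQuant, and here that is the right choice.

Extra work is needed when a genotype appears to match wild type and you want to say its lobing is unchanged. PaCeQuant often reports smaller, less lobed cells than semi-manual outlining, and a mutant that is more lobed by hand can overlap wild type in a PCA of the automated features. Your mutant, however, has nearly smooth cells. Automated analysis detects a marked loss of lobing in Arabidopsis cotyledons, including when the cells are enlarged.

Proceed as follows.

1. Confirm the pixel calibration and process both genotypes with the same settings, so that their measurements are comparable.

2. Look over the outlines as you would after any segmentation, applying the same exclusion rules to both genotypes for incomplete or out-of-focus cells.

3. Export area, lobe number, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Reduced lobing generally raises both ratios.

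4. Label each cell with its seedling and sowing, and calculate a mean for each seedling. Cells from one plant are not independent replicates.

5. Test each parameter against wild type, allowing for sowing in the analysis. Give the size of each difference and its confidence interval, and describe enlargement separately from shape.

6. Add a PCA if an overview would help, keeping the individual tests beside it so that readers can see which features differ.

7. Plot the seedling values next to a representative image of each genotype, and name the software and settings in the methods.

This comparison does not call for a second, hand-traced data set. Build the figure from the automated measurements and use them to report the loss of lobing.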